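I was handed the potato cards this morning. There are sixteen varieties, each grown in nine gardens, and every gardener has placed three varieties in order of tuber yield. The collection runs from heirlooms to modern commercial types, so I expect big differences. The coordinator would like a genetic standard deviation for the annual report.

Big differences mean few upsets. My strongest and weakest potatoes will get scores with huge variances, and a second-stage model weighted by inverse variance will barely count them, probably understating the spread. Thirty gardens each would generally do below a genetic-to-residual standard deviation ratio of two; above it, I might need over 100. I have nine. Since those guides come from limited simulations, I'll simulate our layout, including spreads above my estimate, then rank and refit. If estimates fall short or fits fail, I'll keep all varieties and report only their order.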